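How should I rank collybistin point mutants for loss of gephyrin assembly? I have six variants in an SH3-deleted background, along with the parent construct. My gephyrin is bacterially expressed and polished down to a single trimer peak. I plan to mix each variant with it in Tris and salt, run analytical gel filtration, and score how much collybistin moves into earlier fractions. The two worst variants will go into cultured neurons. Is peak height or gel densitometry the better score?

Use both, but first get your parent construct to assemble. With isolated trimers in plain buffer, even unmutated SH3-deleted collybistin elutes separately, so all seven proteins would look defective.

Repeat the gephyrin purification and keep the higher oligomers near 1.2 MDa that you polished away. These form a complex in the void volume without additives. Brain lipids bring trimers to roughly that level, while oligomers plus lipids give the strongest signal.

Take up dried Folch fraction I in buffer containing 1% dodecyl maltoside. Combine gephyrin, parent collybistin and lipid at about 17 µM each, leave on ice for 30 minutes, and centrifuge. Use Superose 6 in reducing Tris (pH 7.5, 150 mM NaCl), including 0.01% detergent for micelle runs. This behavior is established under only one set of conditions, so confirm it with both pools, with and without lipid.

Then screen every variant against one oligomer batch. Divide void collybistin band intensity by its total across the void, free gephyrin and free collybistin fractions. Include single-protein runs with lipid, which can move collybistin on its own.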